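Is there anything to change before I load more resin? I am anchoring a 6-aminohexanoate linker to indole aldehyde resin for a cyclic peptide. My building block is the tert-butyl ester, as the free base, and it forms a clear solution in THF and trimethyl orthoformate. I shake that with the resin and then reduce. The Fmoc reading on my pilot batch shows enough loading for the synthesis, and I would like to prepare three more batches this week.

Keep your THF and orthoformate procedure and make the three batches. Orthoformate is a standard dehydrating agent for forming an imine between a dissolved amine and an aldehyde resin, and your pilot already meets your needs.

The choice deserves another look when the building block is an unprotected ω-amino acid. Those dissolve poorly in THF or dichloromethane and can instead be loaded from 3:2 acetic acid/methanol. In that medium, limited evidence suggests that orthoformate gives only about a third of the loading reached with a large excess of 3 Å molecular sieves, removed before reduction.

Your carboxyl group is masked as an ester, and the free amine dissolves in THF. You therefore have no need for the acidic solvent, and the advantage of sieves there cannot be assumed for your mixture.

Do assay each batch after Fmoc protection. With a 1 cm cell, loading in mmol/g is absorbance at 301 nm × volume in mL × dilution factor / (7.8 × dry resin mass in mg). Divide your synthesis scale by that value to find how much to weigh out.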